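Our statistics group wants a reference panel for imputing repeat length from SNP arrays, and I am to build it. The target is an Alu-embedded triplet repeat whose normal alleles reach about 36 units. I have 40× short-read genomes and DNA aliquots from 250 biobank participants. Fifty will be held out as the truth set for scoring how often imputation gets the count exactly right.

Imputation will inherit whatever sizing errors I feed it, and a truth set sharing those errors would hide them. Longer alleles fit within a short read, yet so few reads span them with usable flanks that most carriers could be mislabeled.

I'll take just the SNP haplotypes from the genomes. Lengths will come from deep nanopore sequencing of long-range amplicons in all 250, under one basecalling model. Even deep consensus counts can be offset, so nothing gets labeled truth until I've compared a subset, including longer alleles, with capillary sizes.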